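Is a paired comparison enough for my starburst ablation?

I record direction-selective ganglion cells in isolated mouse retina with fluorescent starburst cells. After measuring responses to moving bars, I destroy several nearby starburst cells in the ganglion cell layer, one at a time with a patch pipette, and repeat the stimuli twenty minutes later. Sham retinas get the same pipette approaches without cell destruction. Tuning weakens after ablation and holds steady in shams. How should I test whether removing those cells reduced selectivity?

Yes, use the paired measurements and compare their changes with the shams.

Ablation calls for a survey of all retinal layers when the killing agent spreads through the tissue. An injected immunotoxin, for example, can deplete distant horizontal cells despite staining only starburst cells. You killed individually identified cells with a pipette at the retinal surface. Nothing was delivered for cells in another layer to take up, so extra horizontal cell staining is unnecessary.

Confirm from your images that the chosen cells were destroyed, and apply your usual recording stability criteria to both groups. For each ganglion cell, calculate the direction selectivity index as (preferred response − null response) / (preferred response + null response), keeping the directions defined at baseline. Subtract the initial index from the final one. Average those changes within each mouse, then compare ablation with sham and report the difference with its confidence interval.

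The shams account for elapsed time and pipette disturbance. If the decline is clearly greater after ablation, you can conclude that removing those starburst cells weakened direction selectivity.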